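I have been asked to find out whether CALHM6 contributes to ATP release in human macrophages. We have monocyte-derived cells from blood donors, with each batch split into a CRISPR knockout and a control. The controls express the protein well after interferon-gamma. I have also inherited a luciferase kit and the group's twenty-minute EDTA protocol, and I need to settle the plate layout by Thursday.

That protocol suits CALHM1. With CALHM6, I could get matching readings from controls and knockouts even if the protein matters, because briefly stripping calcium does not elicit detectable release. The likely explanation is that it waits inside the cell until recruited, so good expression offers me no reassurance.

I need to activate the cells and let ATP collect. I will put 150,000 unprimed cells in each well of a 48-well plate, in their usual calcium-containing medium. Everything gets 1 mM ARL 67156 to slow ATP degradation, and half the wells simultaneously get poly(I:C) at 50 µg/ml plus LPS at 100 ng/ml. Then I will leave them undisturbed for three hours at 37°C before assaying the supernatant against medium-matched nanomolar standards.

For each donor, my answer will be the stimulated increase in controls minus that in knockouts. These conditions rest on limited mouse evidence, so I should run a human time course first. I will also check spiked ATP recovery and LDH, especially as editing could leave cells fragile.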